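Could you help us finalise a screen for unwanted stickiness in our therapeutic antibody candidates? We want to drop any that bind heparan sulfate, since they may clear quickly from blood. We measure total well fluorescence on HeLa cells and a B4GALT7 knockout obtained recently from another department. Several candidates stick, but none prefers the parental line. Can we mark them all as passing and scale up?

Hold the passes until you have stained both lines for heparan sulfate (HS), cell by cell, at the screening passage. HS-producing cells can take over even a recently acquired mutant culture. If they make up a fraction f, each candidate's apparent preference falls to (1 − f) of its true value, so real binders pass. There is little evidence on how common this is, which is why your own stock needs testing.

1. Let harvested cells recover for an hour, then run 10E4 flow cytometry with viability and secondary-only controls. Look for a positive knockout subpopulation.

2. If you find one, distribute 0.5–1 cell per well and stain roughly twenty colonies confirmed as single by microscopy. Bank negative and positive siblings, and restain with every screening batch.

3. Rescreen on ice by flow. Score each antibody as the positive clone's median minus the negative clone's, after removing their respective unstained signals.

4. Cross-check with heparin versus hyaluronan at 0.03–3 µg per 100,000 cells. Failed competition alone should not clear a candidate, because it can miss weak binders.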